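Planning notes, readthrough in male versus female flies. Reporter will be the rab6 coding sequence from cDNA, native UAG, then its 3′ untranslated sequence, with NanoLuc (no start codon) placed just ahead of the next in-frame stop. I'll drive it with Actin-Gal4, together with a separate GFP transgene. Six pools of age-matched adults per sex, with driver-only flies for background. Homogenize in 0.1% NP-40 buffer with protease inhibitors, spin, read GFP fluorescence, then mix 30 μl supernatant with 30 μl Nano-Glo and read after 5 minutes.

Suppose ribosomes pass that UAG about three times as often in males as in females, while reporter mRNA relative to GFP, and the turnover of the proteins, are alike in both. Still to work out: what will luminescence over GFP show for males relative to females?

Luminescence over GFP should be about three times as high in males as in females, after subtracting each sex's driver-only background from both readings.

NanoLuc has no start codon of its own, so it is made when a ribosome translates rab6, passes the UAG and continues in frame. Its steady-state amount depends on the reporter mRNA level, how often that mRNA is translated, the readthrough frequency and the product's lifetime. With relative mRNA and protein turnover alike, and no particular reason for initiation on the two transgenes to diverge between sexes, readthrough is the factor left to change the ratio. Using cDNA also removes the native introns that might allow sex-specific splicing around the stop.

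Females are larger and may express Actin-Gal4 differently, so could that hide the difference? It would have to affect the reporter and GFP unequally. Both respond to the same driver and are read from the same lysate, so body size, driver strength and general extraction yield largely divide out. Raw luminescence may well not differ threefold, but the normalised value should.

I'll calculate the ratio for each pool, divide by the female mean, and plot all six values per sex. Females will average 1 and males should sit near 3, a difference comfortably larger than ordinary pool-to-pool scatter. I'll report it as relative readthrough in whole adults.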